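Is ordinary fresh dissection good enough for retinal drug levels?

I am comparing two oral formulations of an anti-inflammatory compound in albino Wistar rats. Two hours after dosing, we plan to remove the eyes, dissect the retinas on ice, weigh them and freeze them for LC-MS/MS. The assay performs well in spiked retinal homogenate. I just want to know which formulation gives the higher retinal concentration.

Yes, go ahead and dissect fresh. That approach misleads when a drug accumulates in melanin and scraps of pigmented tissue stick to the retina. In that case, fixing the eye for 90 minutes in 10% formalin helps the layers separate. Your rats are albino, so there is no melanin reservoir to carry over. Fixation would offer little here and could lower posterior tissue readings by a third to a half. Work quickly, remove adhering vitreous, handle both groups identically, and compare the concentrations as planned.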